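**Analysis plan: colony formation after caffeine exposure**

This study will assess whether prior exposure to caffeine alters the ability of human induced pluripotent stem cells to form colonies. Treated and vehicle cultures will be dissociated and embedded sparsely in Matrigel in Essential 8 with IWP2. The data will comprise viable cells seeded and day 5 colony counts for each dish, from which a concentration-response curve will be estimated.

All groups will receive 1% (w/v) serum albumin with 10 µM Y-27632 at seeding, which is expected to give survival comparable to 10% CloneR. ROCK inhibition alone protects isolated embedded cells inadequately in this albumin-free medium, and depleted control counts would make treatment effects harder to detect. Efficiency will be calculated as 100 × colonies / cells seeded, then expressed relative to vehicle. Because findings are inconsistent across laboratories, untreated cells will first be assessed in triplicate with either supplement, both, or CloneR to confirm the choice.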